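Human HEK293 and SH-SY5Y cells keep weak peanut agglutinin (PNA) staining after COSMC is knocked out. PNA detects Core 1 O-glycans once neuraminidase has removed their sialic acid, and COSMC is usually called the obligate chaperone of the Core 1 synthase, C1GALT1. It is therefore tempting to declare a sequence-confirmed knockout free of Core 1 and dismiss the faint signal as background. However, COSMC2, a close homolog once presumed to be a pseudogene, partly stands in for COSMC and sustains this signal in HEK293. It probably acts as an inefficient chaperone, allowing some real Core 1 to be made.

When residual Core 1 would compromise an experiment in HEK293, knock out COSMC2 as well as COSMC. This abolishes the remaining PNA staining. The genes are very similar, so use guides and genotyping primers that distinguish them. Alternatively, knock out C1GALT1, which removes the enzyme whichever chaperone supports it.

In other human lines, check before relying on a COSMC knockout. Treat cells with 100 mU/ml neuraminidase for one hour at 37 °C, then run flow cytometry using 0.2 μg/ml biotinylated PNA. If wild type is bright and the knockout matches a no-lectin control, use the clone, reporting Core 1 as "undetectable by PNA." If weak staining remains, compare a verified, same-line C1GALT1 knockout. Matching signal is background, so keep the clone. Higher signal indicates residual Core 1 without identifying its cause, so use the C1GALT1 knockout instead.

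Dependence on native COSMC2 is established in HEK293 and likely in SH-SY5Y, and other human cells should not be assumed free of it. Naturally Cosmc-deficient mouse N2a cells appear to be an exception, making only truncated O-glycans. Lectin binding does not tell you how much Core 1 remains or prove that none does.

The usual explanations still apply in some cases. Faint staining in a verified C1GALT1 knockout is background, because the enzyme is gone. A few cells as bright as wild type suggest unedited cells and call for recloning.

If you only need to detect or enrich proteins bearing Tn, the truncated precursor of Core 1, use the COSMC knockout and report Core 1 as "strongly reduced." If a trace of Core 1 would matter, knock out both COSMC and COSMC2 in HEK293, or target C1GALT1.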